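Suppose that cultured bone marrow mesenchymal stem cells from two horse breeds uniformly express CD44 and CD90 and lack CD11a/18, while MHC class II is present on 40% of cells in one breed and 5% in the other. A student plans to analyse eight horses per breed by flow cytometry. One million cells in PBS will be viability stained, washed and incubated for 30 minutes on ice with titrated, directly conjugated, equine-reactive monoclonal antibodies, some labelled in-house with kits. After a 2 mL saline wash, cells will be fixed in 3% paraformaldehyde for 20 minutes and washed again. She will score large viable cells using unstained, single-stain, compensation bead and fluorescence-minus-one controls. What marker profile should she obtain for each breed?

Staining live cells on ice with equine-reactive antibodies detects surface markers, and fixing afterwards preserves the bound signal. Compensation and fluorescence-minus-one controls allow the positive gates to be placed correctly.

Those controls do not measure nonspecific antibody binding, so could stickiness create false positives? It would have to lift negative cells clearly above the gate. The usual causes are dead cells, excess antibody and Fc receptors, but dead cells are excluded, the antibodies are titrated and washed off, and cultured mesenchymal stem cells carry little Fc receptor. Any slight background should be similar in both breeds and is very unlikely to obscure a 35-point difference. General stickiness would also reveal itself in the CD11a/18 stain.

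She should therefore recover the true profiles. Cells from both breeds will be almost uniformly CD44-positive and CD90-positive and essentially negative for CD11a/18, with MHC class II on about 40% of cells in one breed and about 5% in the other.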